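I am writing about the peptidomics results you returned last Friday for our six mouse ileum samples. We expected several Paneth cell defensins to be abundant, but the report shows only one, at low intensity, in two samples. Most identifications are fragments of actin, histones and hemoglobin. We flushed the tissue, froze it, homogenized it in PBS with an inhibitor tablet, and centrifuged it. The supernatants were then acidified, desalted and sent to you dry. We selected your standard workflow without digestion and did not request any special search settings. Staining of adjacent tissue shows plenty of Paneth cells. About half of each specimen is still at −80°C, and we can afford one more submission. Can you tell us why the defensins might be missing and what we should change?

The most likely explanation is that the standard workflow could not identify the defensins, with poor extraction contributing. Your result does not show that they are absent. I would address these causes in order:

1. Mouse Paneth cell defensins are about 4 kDa with three disulfide bonds. Unreduced, they fragment poorly, and routine searches may miss them through length limits or unassigned disulfides. They need reduction, alkylation and a tailored search.
2. These cationic, granule-stored peptides may have been discarded in the PBS pellet, because the acid was added after centrifugation. Homogenizing directly in acid should recover much more.
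3. The actin, histone and hemoglobin fragments suggest some proteolysis, which creates competing peptides. Keeping the tissue frozen until it enters the acid limits this.

Before resubmitting, please ask us to reexamine the existing raw files for intact, oxidized defensin masses, and tell us the mouse strain, since the defensin repertoire varies considerably. Strong unassigned signals would point to identification, while weak or absent ones would point to extraction.

For the new preparation, start with part of one specimen. Pulverize it frozen, homogenize in about ten volumes of cold 30% acetic acid, and extract overnight at 4°C. Centrifuge, dilute, desalt on C18 and dry. Check a portion by acid-urea PAGE for fast-migrating defensin bands before committing the rest.

Redissolve the extracts at pH 8, reduce with 10 mM DTT for 30 minutes at 56°C, alkylate with 25 mM iodoacetamide for 30 minutes in the dark, and desalt again. Request acquisition that includes high charge states, and a no-enzyme search extending to at least 50 residues, with fixed carbamidomethylation and strain-appropriate sequences.

Please also reserve half of each extract. If the intact analysis remains poor, tryptic digestion is a good fallback, although it distinguishes closely related isoforms and mature forms less well. It is worth asking whether both can be included in the one submission.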